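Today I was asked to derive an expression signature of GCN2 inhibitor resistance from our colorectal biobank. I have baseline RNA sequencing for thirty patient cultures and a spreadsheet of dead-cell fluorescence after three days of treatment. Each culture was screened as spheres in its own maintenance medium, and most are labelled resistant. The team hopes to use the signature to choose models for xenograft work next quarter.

My signature can only be as good as those labels. Any culture dosed in Y-27632 may be falsely negative, since that survival supplement can block the core death this treatment otherwise causes. I could end up modelling who received which medium.

I'll pull the recipes and relabel those negatives "sensitivity undetermined". Before fitting anything, I'll request a rerun: three days of sphere formation, washout, then drug and vehicle each with and without Y-27632 for 72 hours. The masking evidence is slight and labs don't all agree, so this also checks whether it happens here.

Provided withdrawal preserves viability, size and compaction, I'll subtract area × mean background from dead-channel integrated density, keeping cores and rims apart. New labels will come from drug versus vehicle without the supplement.

TP53 goes into the model, as its loss may explain real nonresponders. Remaining negatives need a responsive wild-type control and evidence that starvation-induced ATF4 is blocked. I won't take labels from glutamine starvation, which can point either way and which compact spheres don't need.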